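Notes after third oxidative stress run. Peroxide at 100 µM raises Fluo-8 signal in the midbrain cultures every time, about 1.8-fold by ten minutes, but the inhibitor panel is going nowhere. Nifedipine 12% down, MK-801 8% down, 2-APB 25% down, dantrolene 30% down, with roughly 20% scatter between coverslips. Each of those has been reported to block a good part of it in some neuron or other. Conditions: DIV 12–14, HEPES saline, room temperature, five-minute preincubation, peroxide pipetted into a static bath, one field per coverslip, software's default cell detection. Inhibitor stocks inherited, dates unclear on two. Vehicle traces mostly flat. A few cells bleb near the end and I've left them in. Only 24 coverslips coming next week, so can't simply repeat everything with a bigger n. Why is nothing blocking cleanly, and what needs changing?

My best bet is that peroxide recruits several calcium sources, and my scatter hides the partial blocks. Dantrolene and 2-APB hint at ER release, though 2-APB also inhibits TRPM2 and store-operated entry. Nifedipine and MK-801 are within the noise. Old stocks and short preincubation come next as suspects, followed by uneven mixing and dying cells.

First I'll reanalyse the existing movies, checking outlines, excluding blebbing cells by a fixed rule while counting them, and measuring area over the first five minutes. If block sharpens, late damage was masking it. I'll also add neurite and whole-field masks, since default detection probably picks cell bodies, which may favour store release and miss NMDA receptor entry in dendrites.

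Next week I'll drop the panel and run four interleaved groups of six: peroxide alone, calcium-free saline with 0.5 mM EGTA, thapsigargin pretreatment (1 µM, 20 minutes), and both. I'll use new thapsigargin, match DMSO, and remove calcium only just before recording to spare the stores. Peroxide gets diluted fresh and applied by complete bath exchange, with three fields per coverslip if the stage allows.

Loss in calcium-free saline means entry, making TRPM2 the next target, or NMDA receptors if MK-801 blocks in neurites. Loss with thapsigargin means stores, so I'd retry fresh dantrolene with 30 minutes' preincubation. Ruling out entry would still need the neurite traces and ideally a calcium uptake assay. If only the combination abolishes the rise, both contribute. A rise surviving both suggests mitochondrial calcium or oxidant-released zinc, which Fluo-8 also detects. Ending those runs with 20 µM TPEN tests for zinc without costing a coverslip.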